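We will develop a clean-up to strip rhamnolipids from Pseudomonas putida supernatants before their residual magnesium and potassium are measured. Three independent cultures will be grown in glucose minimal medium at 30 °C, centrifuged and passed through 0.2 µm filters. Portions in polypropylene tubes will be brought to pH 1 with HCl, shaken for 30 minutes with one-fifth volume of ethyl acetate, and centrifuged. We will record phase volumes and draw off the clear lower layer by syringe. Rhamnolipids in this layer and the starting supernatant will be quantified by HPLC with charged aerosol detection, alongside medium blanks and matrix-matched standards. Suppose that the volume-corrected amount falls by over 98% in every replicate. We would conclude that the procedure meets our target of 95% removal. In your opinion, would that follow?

Let us ask what could make the lower layer look depleted while it still held more than 5% of the starting rhamnolipid.

We first need a real phase separation. Ethyl acetate dissolves in water to roughly 8%, so a one-fifth volume loses a substantial share but should still leave an upper layer. At pH 1, the rhamnolipid carboxyl groups are protonated, which strongly favours that layer. Dissolved solvent swells the aqueous phase, but we record volumes and compare amounts, so dilution cannot pass for removal.

Acid could also hydrolyse rhamnolipids into products that our assay no longer counts. However, cleaving their sugar and ester linkages extensively generally takes heat or much longer exposure, so thirty minutes of unheated shaking is unlikely to explain the fall. Solvent hydrolysis should amount to only a few percent, as a rough estimate. Some rhamnolipid might precipitate at the interface or stick to the tube, but that still removes it from the clear liquid we collect. Accidentally drawing up some of that material would make removal look worse.

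Then we compare the two measurements. The treated sample contains acid and solvent that the starting supernatant lacks, and charged aerosol response is not strictly linear. Matrix-matched standards address the calibration, while medium blanks reveal background, and salts should elute well before rhamnolipids on a usual reversed-phase method. We also have useful headroom, because a measured residue below 2% would have to be underestimated at least two-and-a-half-fold for the target to be missed. Any loss on the initial filter precedes both measurements and earns the extraction no credit.

Finally, magnesium and potassium recovery matters for the later analysis, but it is a separate claim from the one being drawn here.

I would accept the conclusion and go ahead as planned. With that result in every replicate, I am confident that the risk of falsely claiming 95% removal is small for supernatants grown and treated under these conditions.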